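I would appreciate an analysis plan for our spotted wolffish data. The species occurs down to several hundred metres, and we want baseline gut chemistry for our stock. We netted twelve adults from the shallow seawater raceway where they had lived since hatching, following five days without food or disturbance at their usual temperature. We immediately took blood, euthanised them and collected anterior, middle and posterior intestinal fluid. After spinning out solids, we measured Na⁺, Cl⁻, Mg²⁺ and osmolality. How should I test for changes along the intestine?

You can analyse these samples directly as your resting baseline. Immediate sampling becomes a problem when fish are hauled from depth, which apparently pushes seawater into the anterior intestine and produces a false absorption gradient. Those fish need time to recover at habitat temperature. Yours have always lived in a shallow raceway, so there was no ascent to recover from, and you need no additional group.

1. Arrange the data with one row per fish and segment, attaching each animal's plasma values. Mark segments that yielded too little fluid as missing, and note any food residue you recorded.
2. Plot each variable against segment, joining points from the same fish. This shows whether a trend is shared or driven by one animal. Check unusual points against your dilution and calibration records.
3. Subtract plasma osmolality from gut fluid osmolality within each fish as a routine quality check. They should be close. For an isolated mismatch, look for evaporation or a labelling error.
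4. Fit a mixed model for each variable, with segment as a categorical fixed effect and fish as a random intercept. The three samples from one animal are related, so your replication is twelve fish. Inspect the residuals and consider a log transformation if spread increases with the mean.
5. Estimate the differences between segments with confidence intervals, adjusting for multiple comparisons. Report the segment and plasma means alongside them.
6. Interpret the profiles physiologically. Falling Na⁺ and Cl⁻ with rising Mg²⁺ would be consistent with salt and water uptake leaving poorly absorbed magnesium behind. A flat profile would not show that absorption is absent, because salt and water can leave together. Actual uptake rates require flux measurements.

In your report, give the salinity, temperature, fasting period and time from netting to sampling, and describe the values as those of fasted, captive-reared wolffish.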